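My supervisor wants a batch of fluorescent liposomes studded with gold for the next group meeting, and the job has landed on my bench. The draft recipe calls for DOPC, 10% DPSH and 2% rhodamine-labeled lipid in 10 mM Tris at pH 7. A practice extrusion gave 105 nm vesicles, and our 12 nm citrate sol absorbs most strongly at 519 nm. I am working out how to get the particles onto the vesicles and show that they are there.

I should build cationic DOTAP into these liposomes before they meet any gold. As drafted, they carry negative charge from DPSH's phosphate and would push the citrate particles away, leaving the thiols unused.

Once a zeta reading confirms that, I will change the main lipids to 65 parts DOPC, 25 parts DOTAP and 10 parts DPSH by mass, keeping the dye. The extruded batch must read positive. My opening mixture will be 100 µL of 3 mg/mL vesicles added to 220 µL of sol (around 1 mM gold atoms), stirred at room temperature for two hours. From there I can find the highest loading that resists clumping.

For the meeting, I will plot the product beside each ingredient. I am looking for roughly 15–45 nm of Z-average growth, a single peak with polydispersity around 0.2 or under, a zeta potential near +15 mV, and a plasmon near 530 nm after subtracting the dyed liposomes. Those are approximate guides. They cannot prove sulfur bonding, so I will also test how much gold sticks without DPSH.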